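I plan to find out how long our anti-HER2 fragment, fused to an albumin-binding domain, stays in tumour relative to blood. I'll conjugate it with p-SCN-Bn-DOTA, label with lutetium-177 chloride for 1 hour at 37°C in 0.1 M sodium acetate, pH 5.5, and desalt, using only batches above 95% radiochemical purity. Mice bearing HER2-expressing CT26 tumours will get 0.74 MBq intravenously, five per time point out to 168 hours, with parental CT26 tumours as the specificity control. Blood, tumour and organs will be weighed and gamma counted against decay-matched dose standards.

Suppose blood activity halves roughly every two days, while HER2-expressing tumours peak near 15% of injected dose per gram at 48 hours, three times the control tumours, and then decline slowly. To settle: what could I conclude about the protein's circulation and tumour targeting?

The counts follow lutetium, so could label loss mislead over a week? Lutetium-DOTA is very inert on this timescale, and the batches start above 95% purity. Released metal or small fragments would leave blood quickly, so they could not create a two-day half-life or a HER2-dependent difference. Label does linger in cells after the protein is degraded, so late tumour counts represent delivered protein, intact or not. The parental tumours account for passive accumulation. The fusion therefore circulates with a half-life of roughly two days, consistent with albumin binding, and targets HER2 specifically, reaching about 15% of injected dose per gram, threefold above control, with tumour activity declining slowly thereafter.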